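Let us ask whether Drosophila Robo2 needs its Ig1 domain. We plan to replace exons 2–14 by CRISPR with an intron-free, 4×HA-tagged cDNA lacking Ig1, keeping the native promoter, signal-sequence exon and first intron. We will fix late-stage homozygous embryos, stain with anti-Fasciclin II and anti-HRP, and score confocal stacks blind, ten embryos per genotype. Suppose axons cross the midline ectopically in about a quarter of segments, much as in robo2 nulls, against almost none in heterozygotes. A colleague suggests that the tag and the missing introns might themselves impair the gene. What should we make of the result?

If your conclusion turned out to be wrong, the likeliest explanation would be that the replacement allele made too little working Robo2 regardless of Ig1. Your heterozygotes wouldn't reveal that, because their normal copy would cover for it.

Consider how severe that defect would have to be, though. One copy gives almost normal guidance, so matching the null would require losing well over half the function, probably most of it. You retain the native locus, promoter, signal sequence and first intron, preserving the likeliest regulatory regions and a splicing event. Fly Robo receptors generally function well from cDNAs and tolerate small epitope tags. A modest expression change is plausible, but near-complete inactivation is unlikely. By contrast, Ig1 is the Slit-binding domain, so removing it directly predicts failed midline repulsion.

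The other possibility is that deleting Ig1 also disturbs folding or delivery to axons. A deletion at the domain boundaries should leave the neighbouring domains folded, and anti-HA staining will show where the protein goes. Altered trafficking would affect your explanation of why Ig1 is needed, while leaving the requirement intact.

I would take the result as good evidence that Robo2 needs Ig1 to prevent ectopic midline crossing, with the deletion behaving about like a null for this phenotype. An identically built full-length HA knock-in is the direct answer to your colleague, and I expect it to look essentially normal. Keep the claim to midline repulsion, since this score doesn't test Robo2's other roles or isolate Slit binding as the sole cause.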